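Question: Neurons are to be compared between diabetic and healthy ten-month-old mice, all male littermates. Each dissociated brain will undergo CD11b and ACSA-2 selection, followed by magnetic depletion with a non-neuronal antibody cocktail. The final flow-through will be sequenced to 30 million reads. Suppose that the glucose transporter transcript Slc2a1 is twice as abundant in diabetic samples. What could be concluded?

Model answer: Sex and genetic background are unlikely explanations, because the animals are male littermates. However, the cells are identified only by exclusion. Such a fraction contains everything that escaped labelling, and shifts in its composition can imitate gene regulation.

Brain endothelium expresses Slc2a1 strongly, and neither glial selection targets it. Greater carryover from diabetic brains would be misread as neurons adjusting their glucose uptake, so the increase cannot yet be assigned to neurons.

The cocktail can achieve at least 90% purity, but laboratories' results are mixed, and endothelium or oligodendrocytes may remain. Check Pecam1, Cldn5 and Olig2 against Map2 in both groups before sequencing. If endothelium persists, include about 10 µL of CD31 MicroBeads with the anti-biotin beads, and confirm the benefit, for which evidence is limited. If oligodendrocytes persist, try anti-O4 depletion beforehand. Because recovery may be only about 24,000 cells, measure the RNA, and prepare every library by one low-input method if it falls short of roughly 100 ng.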